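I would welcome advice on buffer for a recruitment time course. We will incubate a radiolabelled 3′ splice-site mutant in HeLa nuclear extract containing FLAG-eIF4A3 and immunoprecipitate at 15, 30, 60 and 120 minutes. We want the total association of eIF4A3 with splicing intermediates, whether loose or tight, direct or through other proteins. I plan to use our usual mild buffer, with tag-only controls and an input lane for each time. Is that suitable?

Yes, it is. Mild buffer misleads when an eIF4A3 band on stalled RNA is read as a deposited exon junction complex, since the protein also recovers intermediates lacking a deposition site. That question calls for 1% Empigen BB during binding and washing. You are asking about every kind of association, so Empigen would discard part of what you want to measure. Keep the mild buffer, subtract the tag-only background, normalise to the intermediate in each input, and report the curve as total eIF4A3 association.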